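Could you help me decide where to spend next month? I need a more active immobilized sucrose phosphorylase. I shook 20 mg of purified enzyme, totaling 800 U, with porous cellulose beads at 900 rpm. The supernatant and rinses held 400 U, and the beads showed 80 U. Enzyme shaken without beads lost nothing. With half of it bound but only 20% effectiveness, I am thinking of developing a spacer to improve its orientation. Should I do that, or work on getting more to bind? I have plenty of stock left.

Most people would start on the spacer, reasoning that 400 U went onto the beads and only 80 U still works. But you only know that 400 U disappeared from solution. Shaking with beads can inactivate enzyme that never binds, and a control without beads cannot reveal that. Get a protein balance before choosing.

1. Repeat the loading in replicate. Measure total protein and total activity in the starting solution (P₀, A₀) and in the supernatant plus rinses (P₁, A₁).
2. Use buffer shaken with beads as the protein blank. Look for precipitate, because it would be mistaken for bound protein.
3. Assay the rinsed beads under the same conditions to get their total activity, A_obs.
4. Compare A₁/P₁ with the starting specific activity, a₀, which is 40 U/mg for your stock. A fall beyond replicate error indicates that dissolved enzyme was inactivated.
5. Since your enzyme is pure, calculate yield as (P₀ − P₁)/P₀ and effectiveness as A_obs/[(P₀ − P₁) × a₀]. Until then, treat 50% as an upper bound on yield and 20% as a lower bound on effectiveness.
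6. Choose the project from those values. If 10 mg remains in the liquid, your figures stand, and work on orientation or substrate access makes sense. If 15 mg remains, only 5 mg bound, worth 200 U. Yield would then be 25% and effectiveness 40%, making poor binding the larger problem.
7. If specific activity fell, try slower shaking, and compare activity per gram of beads at both speeds. Gentler mixing may spare the dissolved enzyme yet give a less active catalyst.

A twofold error is possible, but the evidence covers few enzymes and carriers, and damage at the solid surface is only a suspected explanation. Your own protein measurements will show whether the month should go to binding or to the spacer.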